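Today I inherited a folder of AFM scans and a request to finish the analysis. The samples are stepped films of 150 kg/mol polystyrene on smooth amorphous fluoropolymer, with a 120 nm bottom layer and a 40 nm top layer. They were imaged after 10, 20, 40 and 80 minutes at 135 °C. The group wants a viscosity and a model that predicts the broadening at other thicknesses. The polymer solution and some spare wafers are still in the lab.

I need the boundary condition before I fit anything. It is tempting to allow zero slip, or perhaps 30 nm, because levelling is so gentle. But 30 nm belongs to chains near 10 kg/mol. Above roughly 100 kg/mol, the slip length b on this coating settles near 300–350 nm, on the scale of monomer size times monomers between entanglements.

My chains have N = 150,000/104 ≈ 1,440 monomers. I take monomer size a = 0.3 nm, entanglement length Ne = 517 and adsorbed chains per chain cross-section n = 0.45, keeping them together because n depends on that choice of Ne. Then b_ideal = aN[1 + (N/Ne)²] ≈ 3,800 nm and b* = aNe/n ≈ 345 nm. Combining them through 1/b = 1/b_ideal + 1/b* gives about 315 nm, over twice my film thickness.

With h₀ = 120 + 40/2 = 140 nm, the speed-up F ≈ 1 + 3b/h₀ is nearly eight. A no-slip fit could look convincing while understating the viscosity by that factor. It would also mispredict other thicknesses, since F changes with h₀.

The existing scans cannot settle this alone. I will make identical films on bare silicon and fluoropolymer and anneal them side by side. Fitting the silicon profile with b = 0 gives v, surface tension over viscosity, and hence the viscosity I should report. With v and the measured thicknesses locked, I will fit b alone to the fluoropolymer profiles, solving ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] numerically.

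Next I will look for collapse against x/t^(1/4) and repeat at 400 nm, where b should be unchanged. I am stretching the equation's assumption that b is much smaller than h, so an intermediate-slip model might give up to about 30% more. Poor collapse beyond the early transient would send me to a strong-slip model.

I will restrict my predictions to slow flow on this coating. The plateau is attributed to adsorbed chains, which is an inference, and it is expected to fail under faster flow.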